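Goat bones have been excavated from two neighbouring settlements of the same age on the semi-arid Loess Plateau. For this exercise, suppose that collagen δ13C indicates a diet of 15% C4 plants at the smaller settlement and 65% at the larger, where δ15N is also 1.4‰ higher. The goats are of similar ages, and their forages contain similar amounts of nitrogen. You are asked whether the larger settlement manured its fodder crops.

**1. Why is the joint increase insufficient evidence of manuring?**

Wild C4 herbs in this region can exceed adjacent C3 herbs in δ15N by roughly 1–5‰, depending on species. Goats browsing more saltwort or amaranth could therefore gain in both isotopes without entering a field.

**2. How much of the difference remains once wild plants are allowed for?**

Multiply the wild C4-minus-C3 offset by the difference in C4 intake, then subtract. Ideally, measure the offset within unmanured sites and weight it by diet. The provisional value of 2.3‰ gives 2.3 × (0.65 − 0.15) = 1.15‰, leaving 0.25‰. Offsets of 1–5‰ leave between +0.9‰ and −1.1‰, even before adding uncertainty in diets and herd means.

**3. What should you conclude, and what should you verify?**

Wild browse could explain the gap, though crop fodder is not ruled out. A clearly positive remainder would have made manuring one candidate. Support for the offset varies between places, and a zero or negative value would leave at least 1.4‰ unexplained. Verify it by regressing contemporary wild herbivores' δ15N on their C4 fraction, and analyse charred grain.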